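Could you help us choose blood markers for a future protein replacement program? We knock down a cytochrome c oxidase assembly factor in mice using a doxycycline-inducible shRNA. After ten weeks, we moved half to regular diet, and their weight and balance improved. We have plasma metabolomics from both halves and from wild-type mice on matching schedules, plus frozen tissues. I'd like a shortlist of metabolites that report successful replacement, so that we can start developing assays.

The usual approach is to rank metabolites by their genotype × withdrawal interaction, but that could give you assays for antibiotic stress. Doxycycline inhibits mitochondrial translation and may hurt deficient mice at a dose wild-types tolerate. Removing it would then produce the same interaction as replacing the protein. Choose your markers from mice whose protein returns while the drug continues.

1. Measure the factor in your frozen tissues. Recovery with little protein return is a warning, although small gains might suffice.
2. Recode the cDNA so that the hairpin cannot recognize it, and put it in an AAV that reaches the affected cells.
3. Pilot several doses, aiming close to normal expression. Check the heart, since a dose that corrects the brain can cause lethal cardiac excess.
4. Randomize symptomatic mice, balanced for performance, to restoring or empty vector, with identical doxycycline in both arms. This comparison matters most.
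5. Run a withdrawal arm alongside, plus uninduced transgenics, drug-fed mice without knockdown, and healthy mice given vector to reveal toxicity.
6. Collect plasma, weights and rotarod times for about twelve weeks. At baseline, early recovery and the end, measure the factor in nervous tissue, heart and muscle, along with oxidase activity and neuron counts.
7. Shortlist metabolites that move toward healthy values with restoring versus empty vector and that track protein and function. Set aside those responding only to withdrawal, particularly if they shift before the protein does.

Rescue is not guaranteed. If the vector does nothing, look for missed cells, overexpression toxicity and neurons already lost before drawing conclusions.

The case for selective doxycycline harm rests on little data, and other groups' findings are mixed. You can check it in your system by comparing mice made deficient another way, on and off the drug. Their plasma will also show which candidates respond to doxycycline itself.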